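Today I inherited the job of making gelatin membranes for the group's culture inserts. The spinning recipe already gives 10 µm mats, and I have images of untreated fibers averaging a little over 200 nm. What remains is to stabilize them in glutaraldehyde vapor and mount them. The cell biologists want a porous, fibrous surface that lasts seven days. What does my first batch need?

Fine gelatin fibers readily take up water, and the air above aqueous glutaraldehyde is full of it. They can therefore merge while they crosslink. A weaker solution would only leave me with membranes that dissolve too soon.

What I need most is a thick, disposable underlayer of polyvinylpyrrolidone (PVP). I will spin 175 µm from 10% w/v PVP (1.3 MDa) in ethanol, add the gelatin on top, and keep the pair desiccated. Both go into a closed chamber in the fume hood, over 25% glutaraldehyde, for 90 minutes at room temperature.

My instinct says softened PVP would fill the pores. In fact it settles into a film underneath, apparently drawing off moisture, and the gelatin holds its shape. That film also carries the membrane into the insert, provided I clamp it dry, gelatin up, without bending it. Immersion then removes it. Four hours in 2 M glycine, two buffered saline washes, and equilibration in medium follow.

The mechanism is only inferred, so I will include bare gelatin and measure about 100 fibers per condition before and after exposure.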